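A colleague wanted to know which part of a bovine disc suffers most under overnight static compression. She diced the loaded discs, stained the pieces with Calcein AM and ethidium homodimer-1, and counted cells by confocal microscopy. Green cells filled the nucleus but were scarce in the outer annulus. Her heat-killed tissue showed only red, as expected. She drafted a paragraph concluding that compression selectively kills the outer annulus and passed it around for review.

The conclusion is premature, because healthy discs can give the same picture. Calcein AM often fails to label living outer annulus cells, probably through poor penetration, while ethidium still marks the dead. Even diced tissue can read a few percent viable when about nine cells in ten are alive. Killed tissue has no living cells to miss, so it cannot expose this. The essential additions are digestion and a live control for each region.

1. Over a day ahead, snap-freeze a disc in liquid nitrogen and thaw it at 37°C twice, then hold it in PBS at 56°C for 24 hours.
2. On the day, dissect a fresh disc as the live control. Process both controls exactly like the loaded discs.
3. Remove bone and cut 3–5 mm pieces, separating nucleus, inner annulus and outer annulus.
4. Digest for 1 hour at 37°C in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM.
5. Stain in 1 mL of serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for 1 hour at 37°C in darkness.
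6. Wash twice, coverslip in PBS and take confocal images immediately. Lock the settings using both controls, because live tissue alone invites underexposing red.
7. Count at least three fields per piece, away from cutting damage. Percent viability is 100 × green/(green + red).

Every fresh region should exceed roughly 85%, and killed tissue should be near zero. If fresh annulus falls short, resolve penetration before judging compression. Also compare red counts in digested and undigested killed tissue, since losing dead cells would inflate viability. The procedure rests on limited bovine work from one laboratory, so she should revalidate with both controls if she extends culture beyond overnight.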